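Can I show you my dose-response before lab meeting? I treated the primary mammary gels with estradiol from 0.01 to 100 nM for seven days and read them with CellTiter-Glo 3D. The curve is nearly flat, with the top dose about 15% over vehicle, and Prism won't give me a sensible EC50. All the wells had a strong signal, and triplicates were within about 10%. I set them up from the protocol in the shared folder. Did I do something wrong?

Probably not. Tight triplicates suggest good technique, and Prism can't fit a reliable EC50 to such a shallow curve. I haven't seen the protocol, but I would consider these in order:

1. The readout may be hiding the response. CellTiter-Glo measures ATP from every cell, including any feeders, while only a subset responds to estradiol. Try a colony assay after dissociation, and include feeder-only gels if relevant.
2. The controls may already be stimulated. Check for phenol red, unstripped serum, EGF and pituitary extract. Use phenol red-free medium with stripped serum if needed, and lower the growth factors during treatment. If these are normal human luminal progenitors with feeders in the gel, the feeders can raise progenitor frequency themselves and mask estradiol even in a colony assay. This may not hold in every lab, so compare 50,000 progenitors per gel with and without them.
3. The cells may have lost ER, as primary cultures often do. Stain for it, and use fresher cells or tissue fragments if it is low.
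4. The assay may be saturated. Seed a twofold cell dilution series and choose a density in the linear range.

Before repeating the curve, compare vehicle, 10 nM estradiol and 100 nM fulvestrant, measuring PGR, GREB1, H19 and ESR1 at 24 hours and perhaps day seven, since PGR alone can miss a response. Use hormone-deprived MCF7 as a stock control. Induction points to the readout or growth conditions, suppression by fulvestrant to background estrogen, and no change in any gene to possible ER loss.

For lab meeting, plot individual wells as percent of vehicle without a fit, and say that total ATP rose about 15% at most, so no EC50 could be estimated.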